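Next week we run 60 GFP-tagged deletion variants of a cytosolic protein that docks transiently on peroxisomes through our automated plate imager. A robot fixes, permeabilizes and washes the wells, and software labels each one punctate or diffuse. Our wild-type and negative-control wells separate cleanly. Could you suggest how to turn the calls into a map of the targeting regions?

Build the map from a live scan added before fixation. Washing out soluble protein can leave badly impaired variants punctate, despite a diffuse negative control, and processing can also wipe out true puncta.

Use matched, near-endogenous expression and confocal mode. Segment peroxisomes with an independent red marker, subtract background, and score each cell as summed peroxisomal GFP divided by summed cellular GFP. Assign regions by comparing that share with wild type.

Evidence for how widely these errors occur is mixed, so rescan the processed plate and check each variant.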